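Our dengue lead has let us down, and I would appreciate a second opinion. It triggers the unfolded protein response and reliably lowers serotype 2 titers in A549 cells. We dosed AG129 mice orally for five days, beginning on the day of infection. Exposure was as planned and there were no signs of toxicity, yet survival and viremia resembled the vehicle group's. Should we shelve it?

What stands out is that you tested a host-directed compound in mice lacking type I and II interferon receptors. Its antiviral effect might require interferon as well as the unfolded protein response, making this a false negative.

First, infect AG129 and wild-type marrow-derived macrophages in parallel, with vehicle or nontoxic drug, ensuring dengue replicates adequately in each. Work out each strain's log10(vehicle titer / treated titer) and test the strain-by-treatment interaction. If both are protected, shelving is reasonable. If protection requires wild-type cells, defer judgment and try primary human cells.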